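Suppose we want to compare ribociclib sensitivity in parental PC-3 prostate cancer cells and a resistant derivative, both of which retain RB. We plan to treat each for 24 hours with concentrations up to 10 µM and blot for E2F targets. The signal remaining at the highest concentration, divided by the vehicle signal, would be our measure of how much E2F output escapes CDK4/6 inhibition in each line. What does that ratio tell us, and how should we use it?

A band averages over cells. At dose d, its signal is S(d) = Σ fᵢ(d) × pᵢ(d), where fᵢ is the fraction of cells in phase i and pᵢ is their mean content of the protein. G1 arrest lowers S for cyclin B1 by emptying the phases rich in it. But S can rise again if G2/M fills or protein content within a phase increases. Nothing forces the highest dose to give the minimum.

Atirmociclib shows such an upturn in RB-proficient prostate cancer cells at 4 µM, conceivably by inhibiting other CDKs. If ribociclib did likewise in either line, our ratio could mistake recovery for resistance.

We therefore measure both f and S. Split triplicate samples from vehicle, 10 µM and several lower doses between DNA staining and blots for phospho-RB, cyclin B1, FOXM1 and TK1. Add an RB-deficient line and a more selective inhibitor, measure growth at matching doses, and plot S unconstrained.

We keep the 10 µM ratio if markers stay down, G2/M does not increase and RB-deficient growth is normal. Otherwise, we compare the lines at lower doses that suppress markers and arrest parental cells in G1.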